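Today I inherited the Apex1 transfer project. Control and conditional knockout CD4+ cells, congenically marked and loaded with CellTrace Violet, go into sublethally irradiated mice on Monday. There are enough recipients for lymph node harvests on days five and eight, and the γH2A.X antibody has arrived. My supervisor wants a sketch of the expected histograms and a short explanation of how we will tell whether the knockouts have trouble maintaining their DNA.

My first impulse is to draw the knockout peak on the right, but what would produce that signal? γH2A.X comes from kinases responding to breaks and stressed forks. Apex1 makes a cut, and without it an abasic site can sit in an unbroken backbone. The knockouts should also divide poorly and die more. Meanwhile, my healthy controls will be cycling hard and staining brightly. So I will draw the knockout peak to the left.

I need naive and activated wild-type samples to anchor the scale. On day eight, I will divide knockout intensity by control intensity in each mouse, expecting less than one. Then I will match division number and DNA content. If that closes the gap, reduced cycling is the likely explanation.

The damage question needs its own measurements. On day five, I will sort by genotype and division, run an aldehyde-reactive probe assay, and stain for annexin V and cleaved caspase-3. All three should be higher in knockouts.

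Reports from other labs are mixed, so my sketch stays provisional until I have checked our mice.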